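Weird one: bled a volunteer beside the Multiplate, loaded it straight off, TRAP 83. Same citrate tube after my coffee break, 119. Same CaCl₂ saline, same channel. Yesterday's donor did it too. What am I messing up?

You're most likely testing too soon for that diluent. CaCl₂ saline boosts TRAP responses in rested citrated blood but can depress them in fresh blood. Your coffee break supplied the rest, so 119 is probably the more representative value.

1. Note the draw time, invert gently and leave the tube capped at room temperature for 30 minutes, off ice and rockers.
2. Remix before pipetting, keep the three minute incubation at 37 °C, and finish within two hours.
3. To confirm, test one donor at 5, 30, 60 and 90 minutes, expecting a rise and then a plateau.

If you must run TRAP immediately, use plain 0.9% saline, which seems to avoid the dip. Check both diluents side by side on several donors first, and set a separate reference range.

If rested blood still reads low on the first run, check that the instrument and CaCl₂ saline are fully warm and the TRAP is completely dissolved. Exclude the immediate readings from comparisons with rested samples.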